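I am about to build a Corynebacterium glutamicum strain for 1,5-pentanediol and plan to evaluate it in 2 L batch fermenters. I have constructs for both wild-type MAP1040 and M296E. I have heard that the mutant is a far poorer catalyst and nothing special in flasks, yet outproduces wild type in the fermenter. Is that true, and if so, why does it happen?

Yes. M296E retains around 10% of wild-type catalytic efficiency and gives an ordinary flask titer with acid left over. In batch fermentation it reaches about one and a half times the titer and twice the cell density, and no acid remains.

The likeliest reason is that the slower enzyme releases toxic aldehyde no faster than the next enzyme can dispose of it, with savings in ATP and NADPH the runner-up. Flasks might conceal the benefit by carrying less flux, or their titers might just be too noisy to reveal it.

For your strain, add a third construct with wild type under a weaker promoter. Run all three twice in your 2 L vessels, following diol, acid, growth and chemically trapped aldehyde over time. The extra construct lowers activity without changing the protein, so a win for both it and M296E supports reducing activity. In that event, try further variants at several activity levels, keeping a slow one that holds its flask titer, and confirm the best under feeding.

Make the weaker-promoter construct now, and give M296E its fermenter runs.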